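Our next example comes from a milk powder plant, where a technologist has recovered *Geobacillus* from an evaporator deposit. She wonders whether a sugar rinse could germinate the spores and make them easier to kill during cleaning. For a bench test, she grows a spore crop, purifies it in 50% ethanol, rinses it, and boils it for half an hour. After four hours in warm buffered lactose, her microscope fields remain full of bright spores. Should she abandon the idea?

A germination count reflects how the spores were handled as well as what they were offered. In *Geobacillus*, ethanol alone prepares spores to respond to sugar, and so does boiling alone. Boiling after ethanol, however, all but erases the response, even with rinses in between. Her bright spores therefore tell her very little about the cleaning idea.

She should sporulate again for four days at 55 °C and activate just once. One portion gets 50% ethanol for an hour at 25 °C and four water washes. Another gets water washes, 30 minutes at 100 °C, and ice. Untreated and doubly treated portions serve as controls. Using three separate crops, she incubates each portion at 55 °C in plain buffer, lactose and 100 mM glucose, which is usually the stronger trigger. She then compares the dark-plus-grey fractions at zero and four hours.

Only the singly treated portions give her idea a fair test. The evidence covers a few strains in buffer, so she must repeat the comparison in milk residue before advising the plant.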